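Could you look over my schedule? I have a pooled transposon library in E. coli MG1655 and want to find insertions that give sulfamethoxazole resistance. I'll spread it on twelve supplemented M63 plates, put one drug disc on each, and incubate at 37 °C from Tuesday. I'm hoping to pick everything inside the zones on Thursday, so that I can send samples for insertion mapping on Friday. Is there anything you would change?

Move the picking to the following Tuesday and rebook the mapping. In this assay, sulfonamide-resistant mutants are slow to show up inside the zone. Two days works for many antibiotics, but a bare sulfamethoxazole zone on Thursday would be inconclusive, and any colonies you did pick could be an incomplete set.

1. Add plates of MG1655 alone, with the same lawn density and disc placement, to show background growth.
2. Keep all plates at 37 °C for seven days in a humidified container so that the agar stays moist.
3. On day seven, compare the library zones with the controls and pick your candidates.
4. Purify them on drug-free agar for the usual time. They grow normally there, which tells you nothing about their speed near the disc.
5. Give any retest in the disc assay another full week.

Seven days comes from bench experience of recovering such mutants, with no direct comparison to earlier scoring, so I can't tell you the exact benefit or the earliest safe day. Reserve the incubator for the whole week.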